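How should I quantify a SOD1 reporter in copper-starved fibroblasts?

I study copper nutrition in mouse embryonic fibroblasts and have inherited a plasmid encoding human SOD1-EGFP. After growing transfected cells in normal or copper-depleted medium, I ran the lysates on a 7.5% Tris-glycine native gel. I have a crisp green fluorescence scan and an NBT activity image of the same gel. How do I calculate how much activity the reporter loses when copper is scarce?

The natural first move is to divide the clearing by the green signal, but that may count your fibroblasts' own enzyme too. SOD1-EGFP and mouse SOD1 run too close together on this type of gel to quantify reliably. Extra mass does not guarantee separation, because charge and shape also govern native migration. Your scan looks crisp because mouse SOD1 does not fluoresce. Since it also needs copper, you could mistake its response for the reporter's.

Switch to SOD1-tdTomato, and save your inherited plasmid for microscopy and denaturing westerns. Six hours after transfection, pool the cells and replate them into your two media. Harvest at about 48 hours, run the lysates cold, and record fluorescence before staining with NBT/riboflavin.

This advice rests on qualitative evidence from one cell line and gel system, so test it in your fibroblasts. Untransfected and G85R-tdTomato lanes should have no clearing where the reporter runs. Otherwise, change the run length or gel percentage.

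Finally, use a dilution series to find a linear loading. For the same fusion species in each lane, calculate background-subtracted clearing / fluorescence, leaving out the mouse band, and express the depleted value relative to normal medium.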